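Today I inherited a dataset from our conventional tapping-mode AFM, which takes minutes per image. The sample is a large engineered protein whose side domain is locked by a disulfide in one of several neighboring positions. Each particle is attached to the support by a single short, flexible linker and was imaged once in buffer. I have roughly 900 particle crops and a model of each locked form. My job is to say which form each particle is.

An AFM image is assembled from lines recorded at different times, whatever the instrument's speed. The disulfide fixes the conformation, but the linker lets the whole particle wander between passes. If I correlate against motionless templates, the frayed perimeter can outvote the side domain. Knowing the tip and limiting tilt would not cure that.

I therefore need training images that wander too. I will run molecular dynamics from every form and keep thousands of snapshots, grouped with RMSD under 2 Å within states and over 3 Å between them. Clean renderings will use our pixel size, random placements, plausible orientations, tip radii of 1–3 nm and half-angles of 5–30°.

The essential step is giving each rendering a twin in which every line has its own Gaussian departure from the original pose. My initial standard deviations will be 0.9 nm sideways, 2.5° in tilt and 5° in-plane, limited to 1.2 nm, 5° and 10°, with 0–0.3 nm white noise added. Those are high-speed settings, so I will widen them and their limits until they cover our worst fraying. Overshooting is safer than undershooting.

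Using a million or more min–max-scaled pairs and a few GPU-days, I will teach a vision transformer to label the state and recover the clean twin. The loss is classification cross-entropy plus 100 × mean squared error.

Real particles get background zeroing, centering, cropping and classification. Orientation comes last, from fitting the chosen state's central structure to the denoised crop.

I have no validation for this instrument, so I will score distorted images from unused trajectories and pool forms that get mixed up. I will also look for preserved shapes, attention on the side domain, sensible tilts and proportions consistent with biochemistry. High entropy, −Σp ln p, may reveal a missing form. Confident labels can still be wrong, and squashing by the tip remains unmodeled.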